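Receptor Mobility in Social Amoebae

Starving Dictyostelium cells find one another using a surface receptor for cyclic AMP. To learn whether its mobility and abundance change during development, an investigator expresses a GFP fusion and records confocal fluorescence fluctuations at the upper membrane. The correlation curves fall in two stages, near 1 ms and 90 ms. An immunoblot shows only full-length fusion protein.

The focus also samples cytoplasm, where intact receptor on internal membranes may diffuse. Treating that motion as blinking overcounts surface receptors. Fit

G(τ) = (1/N) · P · [(1 − f)·M₂ + f·M₃] + G∞,

where N is apparent particle number, P is microsecond photophysics, M₂ is slow 2D diffusion, M₃ is fast 3D diffusion with amplitude fraction f, and G∞ is the offset.

Support comes from adrenergic receptors, so test the assignment in amoebae by doubling the pinhole diameter. A diffusion time lengthens. If the fast time stays unchanged, treat it as photophysics.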